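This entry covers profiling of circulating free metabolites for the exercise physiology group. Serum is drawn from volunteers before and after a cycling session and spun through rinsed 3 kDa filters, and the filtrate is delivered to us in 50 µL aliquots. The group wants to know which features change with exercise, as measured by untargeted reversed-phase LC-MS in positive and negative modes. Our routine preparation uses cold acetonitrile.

1. Confirm that the tubes contain filtrate. Whole serum benefits from 1% formic acid before precipitation, possibly because acid frees metabolites from carrier proteins. Here the filter has already removed those proteins, so there is nothing to release and no pretreatment is needed.
2. Add 200 µL of cold acetonitrile directly and vortex, as the routine preparation suits this material.
3. Chill, centrifuge and collect the supernatant, which keeps particles off the column.
4. Process filter blanks and pooled controls alongside the samples, so that background and drift can be recognized.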